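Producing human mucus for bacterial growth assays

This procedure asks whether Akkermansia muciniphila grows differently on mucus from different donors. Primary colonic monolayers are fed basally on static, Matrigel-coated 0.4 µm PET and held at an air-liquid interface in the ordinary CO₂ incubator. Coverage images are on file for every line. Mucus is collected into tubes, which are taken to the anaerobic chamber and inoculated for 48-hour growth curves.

1. Confirm which material goes into the chamber. Monolayers on 0.4 µm PET can break down when their own apical surface is held at an anaerobic interface, especially with bacteria, and such work calls for 8 µm PET bearing a dried collagen film. Here only harvested mucus meets those conditions.
2. Seed on the usual inserts. They support aerobic air-liquid culture well, so fabricating a composite would add labor without solving any problem.
3. Grow the cells submerged until confluent, then remove the apical medium. Use the same feeding schedule for all donors, because growth factor supply affects both mucus thickness and viability.
4. Inspect each sheet before collecting, since medium leaking through a gap would add nutrients to the sample.
5. Harvest gently and bring samples to the same concentration, so that differences in yield do not masquerade as differences in quality.
6. Let the tubes equilibrate in the chamber before inoculating, because dissolved oxygen can delay growth.
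7. Run uninoculated mucus and mucus-free cultures alongside, to account for background turbidity and growth on the base medium.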